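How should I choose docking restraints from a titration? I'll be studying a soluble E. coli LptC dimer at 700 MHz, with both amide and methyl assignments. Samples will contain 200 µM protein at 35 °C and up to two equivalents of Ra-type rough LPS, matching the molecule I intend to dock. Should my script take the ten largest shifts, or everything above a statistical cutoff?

Best answer: Both rules presume that enough protein is occupied for binding to stand out from noise. Where a ligand dissolves badly, the accessible concentration can fall far short of the nominal one, and the largest changes may be mere scatter. A script will rank them regardless.

With E. coli transport proteins, rough LPS can yield no sign of binding even when detergent is included. Your top ten could then steer the docking to an imaginary site, while a cutoff might leave you with nothing credible.

Collect the data with smooth LPS, whose O-antigen gives better dispersal even when only lipid A binds. The titrant needn't be identical to the docked model. Use matched, detergent-free buffer and step from about 0.1 to 0.8 mg/mL, provided that intensities hold relative to the free protein. In other proteins, entire domains can disappear at 0.2–0.5 mg/mL, probably because they bind micelles, and losses that broad are useless as site restraints.

Anticipate small shifts that don't saturate. Combine the amide changes as √(ΔδH² + (0.14ΔδN)²), flag those above twice the standard deviation, and check that they cluster with perturbed methyls on the dimer. If you can, also add unlabelled protein to carbon-13-labelled smooth LPS. A new upfield acyl methyl signal, with O-antigen signals unchanged, would justify docking the shorter molecule against your smooth-LPS restraints.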